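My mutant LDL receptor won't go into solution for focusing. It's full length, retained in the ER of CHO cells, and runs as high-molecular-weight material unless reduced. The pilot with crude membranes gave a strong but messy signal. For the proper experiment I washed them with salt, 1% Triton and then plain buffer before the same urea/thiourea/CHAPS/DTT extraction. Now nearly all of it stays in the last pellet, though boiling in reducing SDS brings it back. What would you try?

I'd drop the Triton wash. It can turn disulfide-linked membrane aggregates into larger ones that resist focusing solution, probably because exposed transmembrane segments stick together.

Give fresh membranes only the salt and buffer washes, drain well, and extract directly in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. Spin at 16,000 g for 45 minutes at 20°C. The cause isn't certain for your receptor, so blot equivalent portions of supernatant and pellet from this preparation and from unwashed and Triton-washed aliquots. Blot the Triton wash too, as it may contain a soluble receptor population.

To salvage your existing pellet, heat it at 95°C for five minutes in a small volume of 2% SDS, 50 mM DTT and 25 mM Tris, pH 8. Cool it before adding urea, to avoid carbamylation. Dilute at least tenfold into 7 M urea, 2 M thiourea, 4% CHAPS, 20 mM DTT and 0.5% ampholytes. Aim for no more than 0.2% SDS with at least an eightfold excess of CHAPS, so it leaves the protein during focusing. It may precipitate on dilution, so spin and blot before committing a strip.

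Less likely, reduction may be incomplete in this very cysteine-rich protein, or leftover wash buffer may be diluting your extractant. Test both by draining a second pellet well and sonicating it, without heating, in fresh urea/thiourea/CHAPS with 100 mM DTT at pH 8.5. If an hour in that releases it, you can skip SDS.

If it dissolves but streaks, try a hydroxyethyl disulfide rehydration solution with minimal DTT carryover on pH 4 to 7 strips.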